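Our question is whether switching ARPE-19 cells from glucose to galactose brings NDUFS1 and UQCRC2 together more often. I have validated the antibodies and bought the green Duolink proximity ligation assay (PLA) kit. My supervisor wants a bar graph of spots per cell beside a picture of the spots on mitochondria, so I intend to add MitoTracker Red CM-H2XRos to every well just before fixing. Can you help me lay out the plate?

The graph and the picture should come from different wells. This MitoTracker can depress PLA counts by an amount that is poorly documented. Galactose may also alter membrane potential and hence dye uptake, so staining every well could distort the comparison.

For each medium and each repeat, lay out these coverslips.

1. Counting coverslips get no MitoTracker.
2. Negative controls also get none. Omit the primaries and, if possible, include cells lacking one target.
3. Localization coverslips get 500 nM dye for 30 minutes while alive.

Fix them all and run the PLA side by side. Build the graph from the first group by taking maximum projections of whole-cell stacks, using a shared threshold based on the controls, and dividing spots by nuclei. Take the picture from a single optical plane in the third group.

Galactose can change mitochondrial abundance too. Measure volume per cell in the stained wells, or area by immunofluorescence on spare coverslips if potential differs. Should abundance shift, also plot mean dye-free spots per cell divided by mean mitochondrial content.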